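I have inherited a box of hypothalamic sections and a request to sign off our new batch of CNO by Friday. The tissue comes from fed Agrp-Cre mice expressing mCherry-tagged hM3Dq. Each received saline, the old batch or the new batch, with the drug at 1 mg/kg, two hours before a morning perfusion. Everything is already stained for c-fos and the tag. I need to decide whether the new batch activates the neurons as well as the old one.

These nuclear signals appear when receptor activation turns on Fos transcription and the protein accumulates over an hour or two. So I should ask whether this receptor does that in these cells. With a Gs-DREADD I would worry, since AgRP neurons can then phosphorylate CREB and promote feeding for days while c-fos stays flat. Both batches could look dead, and I would need a phospho-CREB stain to compare them.

My sections contain hM3Dq, though. It signals through Gq, which depolarizes AgRP neurons and induces c-fos strongly. I can use the slides as they are.

Before looking, I will write down the largest batch difference we could tolerate. Then I will mask the labels and work out the percentage of tagged cells with c-fos in each mouse. Both drug groups should sit well above saline. I will pass the new batch if they do and the confidence interval for new minus old falls inside my tolerance. If the interval is too wide, I will report that we need more animals.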